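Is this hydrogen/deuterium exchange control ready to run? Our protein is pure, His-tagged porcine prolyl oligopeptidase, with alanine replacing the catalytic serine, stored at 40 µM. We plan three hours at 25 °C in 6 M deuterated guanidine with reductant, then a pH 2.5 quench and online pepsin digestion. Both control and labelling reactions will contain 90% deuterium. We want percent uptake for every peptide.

Whenever a protocol parks a sample for hours, ask whether anything in the tube can still react, because whatever gets consumed will be underrepresented at the end. With wild-type prolyl oligopeptidase, that matters. It can cleave itself during this very incubation, despite the denaturant and its preference for short substrates, so some peptides containing proline or alanine end up without a control value. That is the reason for pairing inhibited and uninhibited controls.

Self-cleavage needs a working active site, though, and your construct lacks the serine that attacks the peptide bond. An inhibitor would have nothing to stop.

So yes, run it as written. Quench and digest the control just like your samples, then divide each peptide's mass gain by its gain in the control and multiply by 100.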